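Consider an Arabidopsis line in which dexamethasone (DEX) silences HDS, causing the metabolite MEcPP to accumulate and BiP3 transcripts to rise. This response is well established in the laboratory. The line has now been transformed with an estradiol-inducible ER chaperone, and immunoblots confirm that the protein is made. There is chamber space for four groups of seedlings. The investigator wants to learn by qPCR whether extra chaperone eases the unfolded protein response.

The first experiment must include the parental line given both inducers. Estradiol itself can dampen MEcPP-triggered BiP3 induction in plants with no estradiol-inducible construct, even when silencing and MEcPP accumulation are unchanged. Treating only the new line with vehicle, DEX, estradiol or both would credit that drop to the chaperone.

Give up the unstressed baselines and run these groups together, all on DEX:

1. The parent receives estradiol's vehicle.
2. The parent receives estradiol.
3. The chaperone line receives vehicle.
4. The chaperone line receives estradiol.

Apply estradiol after germination, using the lowest dose and shortest exposure that reliably induce the protein. Calculate y = Ct(reference) − Ct(BiP3) for each replicate and average by group. The chaperone's log2 effect is (y4 − y3) − (y2 − y1). Test it as the genotype × estradiol interaction in a two-way ANOVA and report its confidence interval. Similar drops in both lines give no evidence of relief by the chaperone.

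Evidence for this suppression is limited, so measure it yourself as y2 − y1. Restore unstressed groups when space allows.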